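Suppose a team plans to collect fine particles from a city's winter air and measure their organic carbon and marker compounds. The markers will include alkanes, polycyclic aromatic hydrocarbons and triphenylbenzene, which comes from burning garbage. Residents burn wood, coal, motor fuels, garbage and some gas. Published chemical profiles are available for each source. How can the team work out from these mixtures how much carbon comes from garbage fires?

Each filter collects emissions from many sources, so for marker i:

Cᵢ = Σⱼ fᵢⱼSⱼ + error.

Here Sⱼ is source j's organic carbon, and fᵢⱼ is its marker-to-carbon ratio. Chemical mass balance solves for all contributions together. Omitting gas forces its contribution to zero, which leaves the others free to move.

In Kathmandu Valley winter models, gas receives only a percent or two of the carbon, yet omitting it raises garbage by roughly half, even with triphenylbenzene included. Fit statistics barely change. If your city behaves likewise, a good fit will conceal that sensitivity.

Include gas, then refit identical samples with only gas removed. Compare each source's change with its model uncertainty.

A colleague asks, "Can I trust the answer with gas in it? What if the runs disagree?"

The comparison reveals sensitivity, but which answer is more accurate remains unsettled. If the changes are within uncertainty, use the run with gas. If they are larger, keep that as your base run and report both estimates.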